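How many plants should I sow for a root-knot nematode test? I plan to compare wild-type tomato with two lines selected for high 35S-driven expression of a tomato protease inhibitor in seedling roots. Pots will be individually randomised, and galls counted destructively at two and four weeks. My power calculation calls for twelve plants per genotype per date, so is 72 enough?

Bench effects would be most people's concern, but your randomisation deals with those. Your total does assume, however, that a property measured before a challenge lasts throughout it. Cells that change their physiological state can change how much of a product they accumulate, whatever its promoter is called.

Seedling roots could thus misrepresent infected ones. If the inhibitor dwindles at feeding sites, or wild type induces its own, equal gall counts could make you discard a useful gene. Labs report mixed results for 35S in nematode-infected roots, so only a measurement will tell.

Sow enough to verify overexpression during infection. With four replicates, mocks for three genotypes on two dates add 24 plants, and an untreated baseline adds twelve, making 108. At each count, promptly freeze galls from the scored roots and matching segments from the mocks. Assay total inhibitor transcript and protein against references validated in infected roots. Compare each infected line with its mock for retention, and with infected wild type for overexpression.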